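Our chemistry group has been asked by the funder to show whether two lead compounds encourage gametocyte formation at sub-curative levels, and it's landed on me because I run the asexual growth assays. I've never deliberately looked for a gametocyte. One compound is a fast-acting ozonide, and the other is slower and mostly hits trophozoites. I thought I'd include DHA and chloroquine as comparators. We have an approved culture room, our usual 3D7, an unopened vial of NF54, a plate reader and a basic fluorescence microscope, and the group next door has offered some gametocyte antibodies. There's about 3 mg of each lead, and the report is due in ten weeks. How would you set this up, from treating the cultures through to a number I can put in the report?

I'd pulse NF54 with drug, let it reinvade, and count the resulting gametocytes by Giemsa. Thaw it now and freeze early stocks, since 3D7 often converts poorly. Allow three weeks for expansion, pulse IC50s and a practice run, five for three independent experiments, and two for slippage and writing.

Treat synchronised trophozoites at 1% parasitaemia and 2% haematocrit in duplicate 2 mL wells, at 0.25, 0.5, 1 and 2 times the pulse IC50. Start with three hours for the ozonide and DHA, and 12 for the slower lead and chloroquine, then wash thoroughly. Your 3 mg is ample. Include matched vehicle controls and a positive control, such as choline withdrawal from Albumax cultures maintained with 2 mM choline.

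After reinvasion, count rings and add 50 mM N-acetylglucosamine to stop asexual growth. Feed daily and smear five or six days later, when gametocytes are D-shaped or elongated. Count blind, aiming for 100 gametocytes per condition. If they're hard to recognise, borrow anti-Pfs16.

Your number is percentage conversion: gametocytaemia divided by that ring parasitaemia, times 100. Report its fold change over vehicle with a confidence interval, alongside asexual survival and gametocytes per mL, because selective killing can raise the ratio without producing more gametocytes.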